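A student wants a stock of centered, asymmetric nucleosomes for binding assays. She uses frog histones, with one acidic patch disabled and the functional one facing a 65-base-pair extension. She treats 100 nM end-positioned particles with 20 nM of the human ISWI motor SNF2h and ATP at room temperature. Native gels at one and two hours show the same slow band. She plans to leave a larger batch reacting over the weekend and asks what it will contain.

**Question 1. Do the matching lanes show that the weekend batch will be centered?**

They do not. ISWI shifts the octamer toward its functional patch, which here carries it through the middle and on toward the other end. The band should therefore climb and later drop. The fraction of particles bearing two motors is at most enzyme/(2 × nucleosomes), here one tenth, and sliding should slow as the remaining DNA shortens. The middle position can thus persist for hours while the full journey takes overnight to days. Her batch could contain largely end-shifted particles by Monday.

**Question 2. What should she run before scaling up?**

She needs a long course and an enzyme-rich course side by side. She should sample her present mixture at 0, 1, 4, 16 and 60 minutes, followed by 4, 17, 48 and 90 hours. A second mixture, with perhaps 250 nM SNF2h and extra samples at 15 and 30 seconds, will preview the destination. Symmetric wild-type particles provide a centered reference, and a tube lacking ATP, kept equally long, reveals spontaneous movement or decay. The evidence for multi-day timing is qualitative and concerns Drosophila ACF, so this pilot must establish the pace for SNF2h.

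**Question 3. How should she decide what the final product is?**

She should measure centered, end-positioned and free DNA as shares of each lane. ATP-dependent free DNA and hexasomes may be true products, since running off an end appears to destabilize particles. An endpoint requires agreement between late samples several-fold apart and resemblance to the enzyme-rich result. A mismatch between concentrations first suggests an incomplete reaction. If progress stops, adding ATP to one aliquot and enzyme to another tests for exhaustion. If change continues, she can state only its direction. Finally, she should locate the octamer by histone-DNA cross-linking, because particles at either end migrate alike.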